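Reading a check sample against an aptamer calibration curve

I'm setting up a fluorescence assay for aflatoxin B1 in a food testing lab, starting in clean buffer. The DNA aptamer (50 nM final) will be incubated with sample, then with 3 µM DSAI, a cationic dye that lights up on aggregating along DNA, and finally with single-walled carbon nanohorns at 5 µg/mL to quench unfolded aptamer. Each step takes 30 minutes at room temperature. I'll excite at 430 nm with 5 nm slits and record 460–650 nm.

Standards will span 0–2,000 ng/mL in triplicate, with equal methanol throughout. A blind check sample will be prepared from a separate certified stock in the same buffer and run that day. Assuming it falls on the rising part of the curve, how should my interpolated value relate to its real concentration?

Interpolation requires that a given toxin concentration produce the same signal in the check sample as in the standards. One thing to consider is whether aflatoxin B1 changes the signal directly, by fluorescing or by altering the brightness of dye on the aptamer. It absorbs mainly near 365 nm and very little at 430 nm, so its own emission should be small. Any effect on the dye would occur equally in the standards and be built into the curve. That could affect your explanation of the mechanism, but it would not bias the concentration.

Saturation is the other consideration. Your top standard is about 6.4 µM against 50 nM aptamer, so the curve may flatten at the high end. You have specified a sample on the rising part, however, so you only need a fit that follows the curvature.

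With buffer, methanol and timing matched, your interpolated value should agree with the real concentration, within the assay's precision and the uncertainty of the two stocks, after allowing for any dilution. There is no reason to expect a systematically high or low result.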